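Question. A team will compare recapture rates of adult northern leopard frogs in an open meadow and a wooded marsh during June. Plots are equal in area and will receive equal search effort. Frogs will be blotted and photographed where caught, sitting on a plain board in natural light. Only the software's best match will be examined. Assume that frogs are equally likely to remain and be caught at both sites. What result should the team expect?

Model answer. The obvious concern is that frogs hide better in one habitat, but equal catchability is given.

Less obviously, objects with relief are being recognised under lighting that differs between the groups compared. Raised features cast shadows and smooth ones reflect highlights, and a matching algorithm treats both as pattern. The more these change between pictures, the more often recognition fails, so a difference in illumination can masquerade as a difference in the subjects.

Leopard frogs have ridges along the back and muscular thighs, and when sitting they conceal some leg spots. Recaptures may be missed at both sites, with meadow sun and woodland shade causing unequal losses. If the wood is evenly shaded, the meadow will probably show the lower rate, suggesting falsely that its frogs leave or die sooner. This is a suspicion, since bold spots may withstand shadows better than faint ones.

Shade alone is unlikely to be a complete answer. In agile frogs, misleading shadows persist on dry, shaded skin, and the effective treatment is submersion in a standard pose. The team should rinse each frog and have an assistant hold it briefly, back upwards, under shallow, clean water in a plain container. The hind legs should be drawn gently back by the ankles, without twisting or full straightening. Pictures should be taken square on, beneath an umbrella and without flash. As both the species and the outdoor setting need validation, the team should confirm with independently identified recaptures that these submerged pictures rank first equally often at both sites.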